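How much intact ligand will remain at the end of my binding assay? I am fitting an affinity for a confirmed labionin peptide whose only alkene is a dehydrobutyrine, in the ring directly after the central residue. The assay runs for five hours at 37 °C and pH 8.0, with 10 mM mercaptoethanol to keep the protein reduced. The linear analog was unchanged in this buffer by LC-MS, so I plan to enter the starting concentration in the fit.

You could lose most of your ligand, which would bias the affinity. Linear dehydrobutyrine is sluggish toward thiols, but an adjoining labionin can activate it despite the steric bulk, probably through ring distortion. Your analog therefore cannot establish stability.

Incubate the cyclic peptide in assay buffer and measure its +78.01 Da adduct at one and five hours. The intact fraction is approximately unreacted/(unreacted + adduct). Do measure it, since the precedent is only one scaffold. If loss is substantial, remove the thiol, recheck stability and repeat the binding experiment before fitting.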